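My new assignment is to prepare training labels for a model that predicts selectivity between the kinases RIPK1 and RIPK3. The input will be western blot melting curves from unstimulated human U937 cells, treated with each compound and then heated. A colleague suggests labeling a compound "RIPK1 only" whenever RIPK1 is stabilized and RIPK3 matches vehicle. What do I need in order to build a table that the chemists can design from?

I need another source for the RIPK3 column. GSK′872 binds purified RIPK3 kinase domain, but at 20 µM it causes no detectable shift on these U937 blots. Our rule would call a standard RIPK3 inhibitor a nonbinder, and the model would learn such errors.

I will mark those entries unknown and request dye-based melts. Each 25 µl well needs SYPRO Orange and 6.5 µg human kinase domain. Compounds go in as threefold dilutions from 30 µM, with vehicle and 30 µM GSK′872 for comparison. We will read melting temperatures over 25–80 °C at 1 °C per minute, then confirm by measuring kinase activity.

My colleague asks, "How much can we trust those labels, and what if the assays don't cooperate?"

They describe the isolated domain, outside cells. Two negatives, with GSK′872 positive in both assays, earn the label "probably spares the domain". If GSK′872 fails, we will fix and repeat the run. If a compound's two results disagree, I will leave it out of the training set.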